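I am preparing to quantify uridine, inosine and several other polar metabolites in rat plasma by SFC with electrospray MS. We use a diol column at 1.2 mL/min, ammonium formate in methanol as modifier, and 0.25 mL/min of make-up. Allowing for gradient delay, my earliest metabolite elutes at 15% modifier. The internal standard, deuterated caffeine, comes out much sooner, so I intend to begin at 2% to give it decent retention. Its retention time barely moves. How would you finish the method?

I would begin at about 11%, a few points under what your earliest metabolite needs. From a 2% start, caffeine reaches the source in mostly CO2, and the spray may pulse even with your make-up running. Its area can then jump between injections although its retention time never shifts.

That affects all your concentrations. With independent errors, the ratio's relative standard deviation (RSD) is approximately √(RSD(analyte)² + RSD(standard)²), so a standard three times as noisy as an analyte roughly triples the scatter.

Spike pooled plasma, extract it, and make six injections starting at 11% and six at 2%. Tabulate RSDs for caffeine's raw area, each metabolite's area and each ratio. The case for a higher start rests on early work with one instrument, so this check matters.

Then make sure that the first metabolites still separate and caffeine stays clear of the solvent front. If caffeine is lost in the front, or dividing by it worsens precision, use a standard that runs among your targets, such as isotope-labelled uridine.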